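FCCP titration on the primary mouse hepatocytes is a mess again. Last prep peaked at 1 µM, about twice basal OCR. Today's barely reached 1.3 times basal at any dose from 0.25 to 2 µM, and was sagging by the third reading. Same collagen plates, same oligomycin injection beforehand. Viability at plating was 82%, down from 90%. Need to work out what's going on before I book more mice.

My best bet is a weaker prep, given the lower viability, with oligomycin making it worse. Hepatocytes have little glycolytic backup, so ATP falls and substrate oxidation fades. A flat response across an eightfold range argues against dose alone.

On any remaining cells, or one mouse, I'll titrate fresh FCCP from 0.25 to 4 µM with and without oligomycin, in my usual medium with and without 10 mM lactate plus 1 mM pyruvate. If omitting oligomycin rescues it, I'll measure maximum in separate wells. If substrate does, I'll supplement routinely. First, though, comparing old and fresh FCCP on a cell line checks the stock without costing a mouse.

If nothing helps, I'll check the collagenase lot and digestion time, add a Percoll cleanup and require about 90% viability.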